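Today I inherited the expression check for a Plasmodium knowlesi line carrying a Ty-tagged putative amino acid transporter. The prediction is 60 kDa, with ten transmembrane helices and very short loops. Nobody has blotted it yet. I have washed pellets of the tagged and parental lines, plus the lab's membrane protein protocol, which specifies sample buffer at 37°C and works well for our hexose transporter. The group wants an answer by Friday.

What would a blank lane mean if I simply followed the protocol? I couldn't say. This protein is mostly hydrophobic helix, and even 37°C might make it vanish, presumably into aggregates. A good loading control wouldn't warn me, and the hexose transporter's tolerance needn't carry over. So my very first gel needs a room-temperature lane.

Unheated lysate will be stringy, which means DNase I goes in before SDS. Next comes an equal volume of 2× Laemmli at room temperature, bringing SDS to 2% and β-mercaptoethanol to 5%. I must split the tube before anything touches the block. One aliquot sits in my rack and one at 37°C, both for about 45 minutes, with parental samples handled identically. I'll match the loads and add a long exposure. If material allows just one condition, it will be room temperature.

A tag-specific band around 45–48 kDa would be plausible, since membrane proteins can run fast. There is too little evidence to assume cooler always wins, so I'll keep whichever treatment reads more clearly. Only if both fail will I start on immunofluorescence, extraction, transfer, and the construct and its transcript.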